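Blend something that changes with something that doesn't, and the change shrinks.

Ask people to time an action that triggers a beep, and occasionally they may report the beep instead. Each slip is as large as the whole delay, yet the average suggests a tiny perceptual shift on every trial.

Or image calcium dye in the ear's hair cells. Stopping transduction dims the lower cell, while the upper part keeps glowing, probably from trapped dye. Once again, averaging turns a strong, confined change into a weak, general one.

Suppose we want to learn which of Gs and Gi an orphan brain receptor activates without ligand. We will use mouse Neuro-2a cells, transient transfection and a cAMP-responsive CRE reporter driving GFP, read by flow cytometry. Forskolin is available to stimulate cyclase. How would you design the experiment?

Our readout is another blend, so it may understate its ingredients. In place of trials or regions we have two pathways, and since Gs raises cAMP while Gi lowers it, an active receptor might vanish altogether. Inspecting individual cells won't reliably help, because both can operate inside each one.

Treat cancellation as a possibility to test in this line. An unchanged signal, even with headroom, eliminates neither pathway. Calibrate forskolin, then titrate receptor against matched vector at none, a little and a lot, trying 0, 5 and 50 µM first. The low end should favor Gs and the high end Gi. Then look for stimulation with Gi blocked by pertussis toxin at submaximal forskolin, and for suppression in Gαs/olf knockout cells.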